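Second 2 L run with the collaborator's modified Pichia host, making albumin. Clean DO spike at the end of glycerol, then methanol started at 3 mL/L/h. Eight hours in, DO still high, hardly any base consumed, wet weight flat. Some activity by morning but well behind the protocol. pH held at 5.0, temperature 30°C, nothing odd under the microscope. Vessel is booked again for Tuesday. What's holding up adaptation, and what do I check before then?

My best bet is that the host uses methanol more slowly than your protocol assumes, either because it is MutS or because the modification affects induction. A Mut+ strain usually adapts to 3 mL/L/h within two to four hours. In a slow strain, that feed can accumulate to inhibitory levels, up to about 19 g/L over eight hours.

Before Tuesday, I'd check these in order:

- Ask the collaborator for the full genotype and their actual feed profile, particularly any changes to AOX1, MXR1, MIT1, PRM1 or peroxisome genes. Start flasks now, shifting washed, glycerol-grown cells into 0.5% methanol beside a known Mut+ strain, and follow growth for 48 hours. If only yours lags, the host is responsible. Should its only MIT1 be a single GAP-driven copy, it may make too little of this activator on methanol, so ask for a version with the native promoter.
- Measure methanol in any saved supernatants. A high level means the cells weren't consuming it, while almost none with high DO points to delivery. Either way, calibrate the pump by weight, prime the line to the inlet and confirm the feed concentration.
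- Confirm that the methanol contained 12 mL/L PTM1 and that any auxotrophy is covered. Replace old trace salts and biotin. This becomes the main suspect if the flasks grow normally and the pump delivers correctly.

Leftover glycerol is unlikely after a clean DO spike, and pH 5.0 and 30°C shouldn't prevent adaptation.

Unless you find a pump or medium fault, start Tuesday's methanol at 1 mL/L/h while tapering a limiting glycerol feed over three to four hours. Increase by 10 to 20% at a time, only while residual methanol stays below about 3 to 4 g/L. Without an assay, pause the feed once the glycerol is off: DO should rise within a minute or two. If it doesn't, hold the feed until the methanol clears.

For a confirmed MutS host, level off at no more than about 3 mL/L/h and expect little biomass gain. Induction may take four to five days, so extend the vessel booking now.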